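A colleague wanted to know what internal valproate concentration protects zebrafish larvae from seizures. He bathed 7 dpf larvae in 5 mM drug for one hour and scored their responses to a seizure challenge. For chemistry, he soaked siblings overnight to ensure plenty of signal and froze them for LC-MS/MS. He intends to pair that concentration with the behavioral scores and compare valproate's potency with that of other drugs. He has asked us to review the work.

A whole-body concentration arises from drug entering across the body surfaces while the larva, which now has a working liver and kidneys, removes it. Neither rate constant has to stay fixed, so an overnight soak need not give the highest level.

For millimolar valproate, anticipate roughly 1 : 3 : 1 at 5 min, 1 h and 18 h, all within about 1–3% of the bath. Pairing overnight chemistry with one-hour behavior could therefore make the drug look about three times more potent than it is. Substituting the bath concentration would overstate internal exposure by tens of times. Laboratories have not all found the same pattern, so he should establish his own curve.

1. Above all, measure concentration and protection at matching times in larvae of the same age. Protection can persist as levels fall, so it cannot show that exposure is stable.
2. Collect at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h. Use at least six larvae per pool and repeat on three days.
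3. Wash for 15 seconds in 1% bovine serum albumin. Run a dip-and-wash control, since adhering bath can rival the true signal.
4. Make larval matrix standards corresponding to 5–500 µM in tissue. Extract concentration equals tissue concentration × pooled mass / extract volume.
5. Calculate µM as (ng/g) / molecular weight, taking density as 1 g/mL. Do not fit a plateau unless one appears.
6. Investigate any fall by measuring the final bath and its pH, scoring health and looking for metabolites. Include unchallenged larvae given valproate, because prolonged treatment can reduce movement and mimic protection.
7. Pilot every other dose and comparison drug separately, since fractional uptake and timing can differ.

He should report the result as a whole-body concentration associated with protection at a stated time. It does not establish the concentration in the brain.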